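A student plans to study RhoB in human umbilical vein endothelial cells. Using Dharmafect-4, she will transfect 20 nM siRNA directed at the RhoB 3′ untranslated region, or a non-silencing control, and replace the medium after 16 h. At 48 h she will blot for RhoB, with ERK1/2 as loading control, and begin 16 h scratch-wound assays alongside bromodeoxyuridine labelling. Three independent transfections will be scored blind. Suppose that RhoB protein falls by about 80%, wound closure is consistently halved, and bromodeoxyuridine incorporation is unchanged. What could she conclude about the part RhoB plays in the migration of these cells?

If I imagine this ending in a wrong claim despite clean controls, the weak step is the jump from "this siRNA slows closure" to "losing RhoB slows closure". The blot shows that RhoB fell, but neither it nor the non-silencing control shows what else the duplex hit.

My first suspects would be RhoA and RhoC, since they are close relatives and both influence motility. Their similarity to RhoB lies in the coding sequence, though, and she is targeting the 3′ untranslated region, where they diverge. Substantial silencing would need a good match there, which is unlikely and easily excluded by alignment. Their activity might shift because RhoB is gone, but that would still be a consequence of losing RhoB.

Next I consider partial, seed-mediated repression of unrelated transcripts. That can happen at 20 nM, and repeating the transfection would reproduce it. It would have to account for most of a twofold defect while leaving DNA synthesis untouched. That is possible with any single sequence, but I find it less likely than an effect of removing 80% of a GTPase that regulates actin and receptor trafficking.

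Could the wounds be closing slowly because there are fewer cells to fill them? Halving closure in just 16 h would take a large growth deficit or considerable cell loss. Unchanged bromodeoxyuridine incorporation argues against the first, and the second should be visible as a thinning monolayer.

I would therefore conclude that the results support RhoB being needed for efficient migration of these cells in the scratch assay, with no sign that reduced proliferation explains the defect. She cannot tell whether speed, direction or adhesion is affected, or whether the remaining movement depends on residual RhoB. A second, non-overlapping siRNA, or rescue with RhoB cDNA lacking the targeted region, would make the attribution firm.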